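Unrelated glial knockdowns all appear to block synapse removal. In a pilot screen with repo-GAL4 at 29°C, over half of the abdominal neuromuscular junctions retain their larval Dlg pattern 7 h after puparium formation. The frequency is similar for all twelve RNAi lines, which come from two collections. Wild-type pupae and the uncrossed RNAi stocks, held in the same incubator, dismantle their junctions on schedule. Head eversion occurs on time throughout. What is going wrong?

The likeliest culprit is repo-GAL4 itself, which at 29°C can leave half or more of these junctions undismantled at 7 h, enough to explain your whole result. Every affected cross shares the driver, and neither control carries it. The cause is uncertain and the baseline may vary with stock and temperature, so measure your own. Twelve similar results from two collections argue against real hits or off-targets, while normal head eversion makes a general developmental delay unlikely.

The quickest test is to cross repo-GAL4 to the background strain of each collection and to a control hairpin, such as luciferase or mCherry RNAi, at both 25°C and 29°C. Include an independent glial driver, such as Gliotactin-GAL4, if you have one. Pick white prepupae within a 30-minute window and score the same muscles blind in about ten animals per group, treating each animal as one replicate. Development is slower at 25°C, so match stages using wild type at each temperature.

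If the driver alone shows retention mainly at 29°C, suspect GAL4 itself, which is more active at that temperature. Screen at 25°C, or add tub-GAL80ts and shift from 18°C to 29°C for the last two larval days to shorten the exposure. If it shows retention at both temperatures, suspect the insertion or the stock's background, and outcross for five or six generations or switch to an independent glial driver with a low baseline. If only hairpin crosses are affected, including the irrelevant one, you have a nonspecific RNAi effect, so lower the temperature and drop UAS-Dicer-2 if it is present.

Check the balancer too. The usual repo-GAL4 stock is kept over TM3, Sb, which you can't score in prepupae, so half of your dissected animals could lack the driver. If retention is all-or-none by animal, that could explain your frequency. Rebalancing over TM6B, Tb lets you choose the right pupae.

Treat the twelve genes as untested for now, and rescreen once the driver with a control hairpin dismantles on schedule, since a high baseline leaves little room to see a real effect. Keep that control and the driver-only cross in every round, and judge hits by retention above both. Adding a 9 to 10 h sample will help separate a delay from a block.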